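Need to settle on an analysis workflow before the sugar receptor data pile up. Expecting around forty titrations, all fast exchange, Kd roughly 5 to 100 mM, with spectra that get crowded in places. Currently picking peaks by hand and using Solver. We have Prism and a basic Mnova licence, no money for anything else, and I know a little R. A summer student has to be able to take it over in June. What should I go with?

Use Mnova for processing and peak picking, and one Prism template for fitting. Forty titrations is manageable that way, and a student can learn it in a day or two.

In Mnova, stack each titration, process all the spectra identically and reference them to an internal standard. Avoid automatic alignment, which can remove the movement you are measuring. Keep picking by hand, following three to five receptor signals, because automatic tracking tends to swap peaks in crowded regions. Work inwards from both ends of the series and leave ambiguous points blank. Save one CSV per titration, containing both total concentrations and a column for each signal.

In Prism, enter the exact 1:1 model as a user-defined equation: Y=D0+Dmax*((H+X+Kd)-sqrt((H+X+Kd)^2-4*H*X))/(2*H). Here X is total sugar and H is the receptor concentration, fixed as a constant. Put Kd=10^logKd on the line above and share logKd across signals, letting each have its own starting shift, D0, and limiting change, Dmax. Turn on residual plots and profile likelihood confidence intervals, but use independent repeats for your reported errors.

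Have the template also fit each signal separately as a diagnostic. Small or nearly linear shifts often give extreme values that would distort an average, so report the shared Kd with the spread alongside. If large, saturating shifts disagree, report an apparent Kd for each. Before claiming that one sugar binds better than another, check that their order survives dropping each signal in turn.

Standardise the experiment too. Hold the receptor at 0.5 to 1 mM by dissolving the sugar in receptor solution, and take about twelve points up to five times Kd or more. For the weakest binders that means 0.5 M sugar, where medium effects matter, so flag fits that reach less than about 70% bound. Leave aqueous reducing sugar stocks overnight so that the anomers equilibrate.

R becomes the better choice if you expect to refit everything repeatedly and someone can maintain the script, and the CSV files keep that option open. The free BindFit tool at supramolecular.org is handy for occasionally testing a 1:2 model.

Before June, check the template against two of your Solver fits and write a one-page procedure. Make the student's first job reproducing one of those results from the raw spectra.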